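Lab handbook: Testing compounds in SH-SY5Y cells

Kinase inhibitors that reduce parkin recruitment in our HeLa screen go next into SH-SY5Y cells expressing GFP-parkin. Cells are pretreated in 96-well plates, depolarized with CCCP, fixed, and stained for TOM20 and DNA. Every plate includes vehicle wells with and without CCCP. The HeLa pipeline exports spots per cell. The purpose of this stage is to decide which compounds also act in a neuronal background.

1. **View the vehicle wells before running the pipeline.** Neuroblastoma cells may gather parkin into just one or two masses. Check that the size filter retains these, since settings made for small spots can discard the strongest responses.

2. **Where puncta are few and large, replace the spot score with intensity and area.** A partly inhibited cell can keep a small, faint punctum, which counts the same as a large, bright one. Counts can therefore detect CCCP perfectly well while missing an active compound. Requiring more than three spots per cell only excludes true responders. Record your choice before opening compound results, so that p-values cannot steer it.

3. **Calculate both measures cell by cell.** Total area is the sum of punctum areas. Relative intensity is mean punctum GFP divided by mean GFP in the rest of the same cell's cytoplasm, which helps offset uneven expression. Report the fraction of cells lacking puncta, because their area is zero and their ratio is undefined.

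4. **Check performance on controls.** Calculate (median₁ − median₂)/√(MAD₁² + MAD₂²) for wells with and without CCCP, taking MAD as 1.4826 times the median absolute deviation across wells. Include submaximal CCCP where possible and look for an intermediate value. Support for these readouts comes from very few compounds and lines, so local validation matters.

5. **Establish the fixation time again.** Recruitment may be slower than in HeLa, and a delay can resemble a block.

6. **Run a dose series with and without CCCP.** The latter wells reveal effects of the compound alone. Report all measures, including counts, across independent plates to show reproducibility.

7. **Review nuclei and TOM20 before concluding.** Toxicity or changed mitochondrial clustering can mislead. Otherwise, smaller, dimmer puncta support reduced recruitment at the time sampled. Never reject a compound on unchanged counts alone.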